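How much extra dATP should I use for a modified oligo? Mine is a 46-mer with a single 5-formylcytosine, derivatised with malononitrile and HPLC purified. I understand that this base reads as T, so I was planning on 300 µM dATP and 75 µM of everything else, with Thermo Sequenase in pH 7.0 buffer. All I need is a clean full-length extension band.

Go the other way: try 37.5 µM dATP against 150 µM dGTP, keeping your dCTP and dTTP unchanged. Under your conditions G also goes in opposite the adduct, and extension continues more readily, whereas inserting A causes a pause.

A rough estimate from a related polymerase puts the A fraction at 1.7[dATP]/(1.7[dATP] + [dGTP]). Your plan gives about 85%, and the reversed ratio about 30%. That predicts insertion only, so check actual stalling on your gel. Avoid this mix for C-to-T conversion assays, where A is the signal you want.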